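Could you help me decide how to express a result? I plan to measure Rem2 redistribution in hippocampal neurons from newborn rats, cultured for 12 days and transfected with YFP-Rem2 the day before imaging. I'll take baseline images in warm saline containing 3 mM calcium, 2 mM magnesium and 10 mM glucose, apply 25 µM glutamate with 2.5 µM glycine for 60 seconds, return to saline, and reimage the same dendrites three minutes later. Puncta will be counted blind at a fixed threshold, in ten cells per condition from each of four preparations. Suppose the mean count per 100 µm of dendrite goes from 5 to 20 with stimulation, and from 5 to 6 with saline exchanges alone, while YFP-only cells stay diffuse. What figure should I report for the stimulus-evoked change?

Counting at a fixed threshold tells you how many spots of YFP-Rem2 are bright enough to qualify along a given length of dendrite. Because you image the same dendrites twice, each cell provides its own baseline, which takes care of much of the variation in expression and starting density. The before-and-after change includes both the response to the agonists and anything caused by time, imaging and solution exchange. Your saline group measures that second part, and the diffuse YFP-only cells argue against the spots coming from the fluorophore or from changes in dendrite shape.

Stimulated cells gain 15 puncta per 100 µm, and saline-treated cells gain 1. The figure to report is the difference between those changes, **a stimulus-evoked increase of 14 puncta per 100 µm of dendrite**.

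You can also say that density rose fourfold with stimulation, compared with 1.2-fold with saline, or about 3.3-fold relative to the control. I would lead with the absolute difference, because ratios become unstable when individual cells start with very few puncta.

For the uncertainty, calculate the change in each cell, average the ten cells per condition within each preparation, and subtract the saline mean from the stimulated mean. That gives four independent estimates, from which you can calculate a mean and a 95% confidence interval using a t distribution with three degrees of freedom. Plot those four values, with the individual cells behind them if you like.

A suitable sentence would be: "Three minutes after stimulation, YFP-Rem2 puncta density had risen from 5 to 20 per 100 µm, compared with 5 to 6 after saline exchange, a net increase of 14 per 100 µm (four preparations, 40 cells per condition)." Add the confidence interval once you have the data.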